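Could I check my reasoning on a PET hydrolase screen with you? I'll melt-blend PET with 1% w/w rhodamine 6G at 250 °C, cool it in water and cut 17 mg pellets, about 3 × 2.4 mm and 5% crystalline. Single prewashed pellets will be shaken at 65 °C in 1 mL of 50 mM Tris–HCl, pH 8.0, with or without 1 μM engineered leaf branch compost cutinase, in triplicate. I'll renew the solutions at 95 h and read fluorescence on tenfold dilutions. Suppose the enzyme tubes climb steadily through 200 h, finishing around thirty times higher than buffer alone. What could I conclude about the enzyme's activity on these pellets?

The obvious reading is that the cutinase is hydrolysing the PET and freeing trapped dye as the surface erodes. What could undo that is that the rhodamine is only blended in, and 65 °C is near the glass transition of wet PET, so some might diffuse out of intact plastic.

But your buffer-only pellets have the same dye loading, prewash, temperature and solution change, so they measure that leakage, and it comes to about a thirtieth of the signal. Could the protein draw out extra dye without cutting anything? At 1 μM it might loosen a little from the surface, but it cannot enter a millimetre-scale pellet, and stripping surface dye would give an early burst that levels off. You have a steady climb over 200 hours, on nearly amorphous PET at a temperature that suits this enzyme.

So leakage is too small to change the reading. The enzyme is degrading these pellets, and with the renewal at 95 hours, degradation continues through the full run.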